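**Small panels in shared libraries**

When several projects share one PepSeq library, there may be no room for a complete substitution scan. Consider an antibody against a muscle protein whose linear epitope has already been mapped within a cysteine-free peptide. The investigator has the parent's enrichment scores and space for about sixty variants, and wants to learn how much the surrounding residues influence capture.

Repeat each chosen substitution at several flanking positions, and analyse cysteine separately, expecting it to reduce enrichment. A lone cysteine tends to cost signal even at a distance from the epitope, so it should not be counted on to strengthen capture through dimerisation. Other replacements have no dependable direction, although any one may shift the score considerably.

Testing a different amino acid at each site seems economical, but it confounds residue with position. A site that happened to receive cysteine could then look like a contact.

Instead, place ten amino acids, including cysteine, at each of six flanking sites. Assay them in triplicate with the parent, buffer-only controls and ample nonbinding peptides. Calculate R = variant Z / parent Z. The median R for cysteine estimates its penalty, and the spread of the other ratios describes sensitivity to context. Neither identifies a contact by itself.

Support for the cysteine effect is still narrow, so confirm that its median falls below one. The effect is not established under reducing conditions or for parents already containing cysteine.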